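Flushing the blood vessels before sectioning a brain is meant to clear away plasma so that clots stand out. In mouse cerebral malaria, it probably clears away the earliest, loosely attached clots as well. Sections look almost normal while imaging of living animals already shows clots on the move.

The general difficulty is that a preparation can select among the things it is meant to display. Repeating it repeats the selection, so one has to look by a route that bypasses it.

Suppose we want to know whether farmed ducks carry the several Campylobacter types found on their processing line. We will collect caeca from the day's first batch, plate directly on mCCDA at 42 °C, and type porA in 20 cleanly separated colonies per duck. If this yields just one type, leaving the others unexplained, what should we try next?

Before searching elsewhere, notice that only material in a collectable form will have been examined. Kinds that seldom take that form will seem absent. Separated colonies resemble the firmly lodged clots, and the growth left behind resembles those lost, although no physical mechanism is shared. We might wrongly clear the ducks as a source.

In chickens, for reasons not established, dozens of picks can all belong to a minority type while another abundant type grows on the same agar. The same should be suspected in ducks, and picking more would not remove such a bias.

The next step is therefore to bypass picking. Freeze a portion of each mixed caecal sample, plate another, and collect everything that grows, confluent areas included. Deep-sequence porA amplicons from both, with blanks, and treat very rare variants cautiously. If picking is at fault, the unexplained types should appear in both the direct reads and the sweep.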